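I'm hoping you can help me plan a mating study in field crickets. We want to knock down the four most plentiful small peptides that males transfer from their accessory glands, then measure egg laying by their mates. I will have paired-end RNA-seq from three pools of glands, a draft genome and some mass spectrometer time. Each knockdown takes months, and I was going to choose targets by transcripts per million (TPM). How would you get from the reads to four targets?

Before committing to any target, open its alignments and see whether the reads cover the coding sequence (CDS) as deeply as the 3′ untranslated region (UTR). A long UTR with much deeper coverage can carry a gene to the top of a TPM table while its peptide is scarce or undetected. Two related venom genes in the ant Tetramorium bicarinatum do this. It is unusual there, and its frequency in crickets is unknown, but looking costs far less than a wasted knockdown.

Verify the gene boundaries while you look, particularly with a draft genome. Then divide mean UTR depth by mean CDS depth for each leading candidate. Where coverage is level, TPM stands, whatever the UTR's length.

For an uneven gene, calculate the same ratio in well-expressed transcripts from that library, matched for total length and UTR length. If they lean the same way to a similar degree, deal with library bias before choosing anything. If your gene leans much further, exclude mapping errors, such as reads from a repeat or a related gene.

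If the excess survives, try a second ranking. For every candidate, sum the aligned bases within the CDS and divide by CDS length. This takes the UTR out of the score. It might not forecast peptide any better, though, because thin CDS coverage could reflect either little coding RNA or poor capture of it, and the ratio cannot tell you which. Keep the two rankings together in your report.

Spend your instrument time on the genes whose positions disagree, using the gland secretion itself. An untargeted run can overlook a peptide, so set up a calibrated, targeted assay before abandoning a candidate you care about. Choose your four from genes that lead both lists and disputed genes whose peptides prove plentiful.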